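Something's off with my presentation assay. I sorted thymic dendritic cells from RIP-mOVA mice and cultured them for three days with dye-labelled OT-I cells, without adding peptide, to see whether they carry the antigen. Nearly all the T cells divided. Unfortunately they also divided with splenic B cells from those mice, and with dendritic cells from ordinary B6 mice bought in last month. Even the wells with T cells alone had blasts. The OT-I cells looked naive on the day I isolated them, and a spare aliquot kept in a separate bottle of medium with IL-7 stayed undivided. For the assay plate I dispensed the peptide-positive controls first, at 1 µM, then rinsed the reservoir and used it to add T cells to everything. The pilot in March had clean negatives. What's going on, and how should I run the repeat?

The likeliest culprit is peptide carried over in the reservoir. OT-I cells respond to picomolar concentrations, so rinsing after 1 µM is not enough. They also carry H-2Kb and present peptide to each other, explaining the blasts in wells with T cells alone.

Contaminated assay medium is the other candidate, since your quiet aliquot escaped both that bottle and the reservoir. Either way, this plate can't tell you whether the thymic cells carry antigen.

For the repeat:

1. Use fresh medium, supplements, reservoirs and filter tips, and clean the pipettes.
2. Plate about 50,000 labelled naive OT-I cells with 10,000 to 25,000 dendritic cells per round-bottom well, keeping all your negative controls.
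3. Put that plate in the incubator before opening any peptide.
4. Set up positives last on a separate plate, using 0.1 to 1 nM peptide diluted away from your culture reagents.
5. Read division at 60 to 72 hours. Checking CD69 in spare negative wells the next morning gives you early warning.

Before spending more RIP-mOVA mice, culture OT-I cells alone overnight in old and fresh medium using new plastics. CD69 induction only in the old medium implicates the bottle, while two quiet cultures point to the reservoir. If both activate, replace the shared supplements and buffers.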